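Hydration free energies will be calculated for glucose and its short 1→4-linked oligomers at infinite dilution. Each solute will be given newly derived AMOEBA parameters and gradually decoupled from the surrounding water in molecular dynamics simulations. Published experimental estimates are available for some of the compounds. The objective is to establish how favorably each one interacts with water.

Oxygen quadrupoles will stay at their gas-phase values. The habitual 0.6–0.7 multiplier originates with small alcohols, and its weakening of hydrogen bonds builds with each hydroxyl, leaving glucose about 4–6 kcal/mol less negative than the commonly used, though uncertain, reference. Because software may apply it automatically, final parameters will be checked against unscaled ones, and every reduced component will be divided by the multiplier. This choice worsens diffusion in concentrated solutions, so its benefit will not be assumed above about 0.5 mol/kg.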